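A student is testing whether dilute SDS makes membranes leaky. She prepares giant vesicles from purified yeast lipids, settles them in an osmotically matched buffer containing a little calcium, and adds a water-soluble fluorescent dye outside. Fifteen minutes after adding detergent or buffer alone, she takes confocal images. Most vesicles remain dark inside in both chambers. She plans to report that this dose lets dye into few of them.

**Question 1. When does low dye uptake conceal widespread wounding, and is that a concern here?**

It can do so in living cells such as budding yeast, where calcium-dependent repair appears to shut wounds before much dye enters. There, one compares uptake with and without EGTA, which chelates calcium. These vesicles are made of purified lipids and have no repair proteins for calcium to activate. An EGTA condition would have no cellular response to block, so she can read uptake directly. Vesicles also lack the bud scars that complicate Annexin V staining of yeast, so a chitin stain has no role.

**Question 2. How should she turn her images into a result?**

She should select single-walled vesicles within a fixed size range, without regard to their brightness inside. For each, she measures the mean intensity in the center of an equatorial section and divides it by that of the nearby solution, after subtracting the detector background from both. She sets one cutoff above the ratios of the dark control vesicles and applies it to every chamber. The percentage permeabilized is 100 × (vesicles above the cutoff) / (all vesicles scored). She then compares detergent with buffer alone across independent preparations. She should also compare vesicle numbers per field, because any that dissolved would be missing from the count.

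**Question 3. Is her planned conclusion justified?**

Yes, provided that vesicle numbers hold up and the pattern repeats. A dark interior means that little dye crossed that bilayer during the incubation. She should give both percentages along with the SDS concentration, buffer, dye and exposure time, since a smaller probe or a longer wait could give a different answer. Her conclusion applies to these vesicles, and whether the same dose wounds living yeast would take a separate experiment.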